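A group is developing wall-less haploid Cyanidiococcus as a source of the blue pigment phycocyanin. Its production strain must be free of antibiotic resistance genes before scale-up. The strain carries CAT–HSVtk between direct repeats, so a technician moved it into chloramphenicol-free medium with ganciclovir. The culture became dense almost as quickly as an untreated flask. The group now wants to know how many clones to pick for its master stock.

**1. Is this culture ready for picking clones?**

It probably is not. Excision is rare, so effective selection should first kill most of the population. Prompt growth is expected because ganciclovir scarcely restrains *Cyanidiococcus* carrying CAT–HSVtk, despite its usefulness in *Galdieria*. Nearly every clone would probably still be resistant.

**2. How should the treatment be repeated?**

Replace ganciclovir with floxuridine, also called 5-fluoro-2′-deoxyuridine, at 10 µg/mL in acidic liquid medium without chloramphenicol. The kinase converts it into a product that shuts down thymidylate synthase. Include wild type, along with drug-free flasks of both strains. After a week, the treated production strain should be mostly dead and wild type alive. Hold the culture for regrowth near the end of week three. These figures derive from just one genetic background, so bracket the dose in twofold steps.

**3. What qualifies a clone for the master stock?**

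Flanking primers must give the shortened product, cassette primers must give none, and the clone must be chloramphenicol sensitive. Survival alone could reflect an HSVtk mutation.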